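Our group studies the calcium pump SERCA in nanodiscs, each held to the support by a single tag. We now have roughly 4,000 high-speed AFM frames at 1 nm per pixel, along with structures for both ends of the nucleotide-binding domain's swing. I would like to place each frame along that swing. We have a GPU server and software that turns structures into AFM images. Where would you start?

The customary route is to pick the static simulated image that correlates best with each frame, but this assumes that the particle holds still. A tethered nanodisc moves between scan lines. Since every pixel counts equally, its torn-looking border can outvote the domain, inflating tilt and apparent conformational variety. Wrong assignments persist even if you know the tip and restrict tilt.

1. Run molecular dynamics from several points along the swing. Cluster to an RMSD under 2 Å within states and over 3 Å between them, keeping thousands of snapshots and reserving some trajectories for testing.

2. Make clean images at 1 nm per pixel, varying position, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).

3. Give each a partner rendered line by line, which is the crucial step. Displace every line's pose afresh from the initial one, using Gaussian standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm of white noise.

4. Tune that jitter to encompass your most ragged frames. Be generous, since distortion far beyond the training range can make about half the labels wrong.

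5. Train a vision transformer with classification and denoising outputs on min–max-scaled images. Minimize cross-entropy plus 100 × mean squared error against the clean partner. Allow a million images or more and a few GPU-days.

6. Test on distorted images from the reserved trajectories, merging states that get confused.

7. Zero the background of your frames, center, crop and classify them. Only then fit the assigned state's central structure to the denoised image for orientation.

Evidence on real data is sparse, so confirm that denoising retains shape, attention lands on the domain, tilts are reasonable and populations match independent measurements. High entropy, −Σp ln p over state probabilities, may reveal missing conformations, although confident calls can also be wrong. Tip-induced deformation and transitions within a frame are not modeled.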